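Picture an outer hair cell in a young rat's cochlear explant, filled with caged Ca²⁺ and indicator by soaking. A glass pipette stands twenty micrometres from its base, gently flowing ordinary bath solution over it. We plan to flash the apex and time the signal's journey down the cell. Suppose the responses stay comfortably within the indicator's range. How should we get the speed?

You may remember that whole-cell loading makes this journey about three times slower than in intact, AM-loaded outer hair cells. That problem arises with a pipette open to the cytosol. Now look at where our pipette is. It is out in the bath, so it neither feeds chelator into the cell nor washes anything out of it. Our cell is intact, and we proceed as usual. Plot ΔF/F₀ along the axis over time, divide the distance the front covers by the time it takes, and report that speed.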